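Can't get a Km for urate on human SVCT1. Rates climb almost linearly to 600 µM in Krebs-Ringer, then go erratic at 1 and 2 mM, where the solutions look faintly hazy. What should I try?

The haze is almost certainly precipitated urate, so discard the 1 and 2 mM points. At physiological sodium, pH 7.4 and 37°C, urate solubility is only around 400 µM, and higher concentrations stay dissolved only temporarily. Your linear rates suggest a Km well above 600 µM. I'd try pH 10, where about 1.5 mM urate is workable and SVCT1 transports it about as well in short assays.

1. Confirm precipitation by spinning the dosing solutions after their usual standing time and reading diluted supernatant at 292 nm. The extinction coefficient is about 12,300 per molar per centimetre.
2. Compare uptake of 10 µM urate at pH 7.4 and pH 10, using sodium-matched Krebs-Ringer with 20 mM CAPS for the latter. If net uptake is similar and cells stay intact, run the curve at pH 10 with fresh solutions.
3. Otherwise, try freshly supersaturated solutions at pH 7.4. Dissolve urate at 20 mM in about 50 mM NaOH and dilute into warm, HEPES-buffered medium immediately before each addition. Work out the neutralisation beforehand, match pH and sodium across doses, and accept only concentrations that remain dissolved throughout the assay.
4. Keep uptake short, around one to two minutes if the signal allows and no more than five, to maintain initial rates and outrun crystallisation.
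5. Subtract empty-vector uptake at every concentration and pH, since a linear background can hide curvature. If little remains, check the construct with ascorbate and confirm sodium dependence.
6. At pH 7.4, test urate against labelled ascorbate held well below its Km. For competitive inhibition, the IC50 approximates Ki. The solubility ceiling applies, but partial inhibition can give a rough estimate, which you should report as an apparent Ki.

Lowering sodium to improve solubility changes SVCT1 kinetics, so I'd keep it fixed.

If you get clear curvature at verified concentrations, fit Km and give its confidence interval, which will be wide if Km is near your top dose. State the pH, since Km and Vmax could both shift without changing tracer uptake. Otherwise, report no saturation up to 600 µM at pH 7.4 and use the background-corrected slope as Vmax/Km. That is a useful result, since it covers the normal human plasma range.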